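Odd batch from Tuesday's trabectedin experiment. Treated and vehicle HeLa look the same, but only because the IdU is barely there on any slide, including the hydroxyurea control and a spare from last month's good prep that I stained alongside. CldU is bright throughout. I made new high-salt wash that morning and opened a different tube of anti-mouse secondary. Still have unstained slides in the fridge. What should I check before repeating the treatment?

This is a staining failure, and my first suspect is the new high-salt wash, closely followed by the secondary. Last month's spare failed too, which clears Tuesday's labeling as the explanation, and bright CldU shows that spreading and denaturation worked. You probably won't need to repeat the treatment.

- The wash may be too salty or at the wrong pH, or it may have stayed on too long. It is meant to remove weakly bound mouse antibody from CldU, but excess stringency strips it from IdU too. Check the stock dilution and remake it. A typical recipe is about 0.5 M NaCl and 0.5% Tween 20 in Tris at pH 8, used for 5 to 10 minutes.
- The secondary may be degraded or simply different. Check its fluorophore, concentration and isotype specificity, since the usual B44 primary is IgG1. Make sure it is cross-adsorbed against rat, and try a known good tube at about 1:300 to 1:500.
- Less likely, the mouse primary was omitted, overdiluted or has deteriorated. Use a fresh aliquot at your established dilution.

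Before staining anything, image an old, successfully stained slide to exclude a changed filter or exposure setting. Then take four expendable slides, ideally from the good prep, and test Tuesday's wash against plain PBS, each with the suspect secondary and a trusted one. Recovery with PBS implicates the wash, while recovery with the trusted secondary implicates the tube. If all four fail, replace the primary. Some cross-reaction with CldU is expected without the salt wash, so use these slides only for diagnosis.

Once a control looks right with freshly made wash, stain Tuesday's remaining slides together, as fixed spreads keep for weeks in the fridge. If slides are scarce, soak the coverslips off the failed ones in PBS and reapply the mouse primary and secondary for your test. Repeat the treatment only if the old prep recovers and Tuesday's IdU stays faint.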